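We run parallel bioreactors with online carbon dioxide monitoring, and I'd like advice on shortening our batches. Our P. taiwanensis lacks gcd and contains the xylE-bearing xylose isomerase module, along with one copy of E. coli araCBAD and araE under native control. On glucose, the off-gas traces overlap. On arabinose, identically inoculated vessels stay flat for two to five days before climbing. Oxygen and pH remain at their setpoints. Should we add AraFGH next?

Test a strain without araE first. Respiration rising days apart suggests mutant takeover, and araE can hinder this host even at single copy. Existing uptake usually suffices with araCBAD, so adding AraFGH would leave the likely problem in place.

Isolate cells from each vessel, retest them and sequence the cassette, watching for independent stops or frameshifts. Delete araE and its promoter from the unevolved strain, then see whether its lag and growth rate match those isolates. Reports from other groups are mixed, so run the original alongside as your check.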